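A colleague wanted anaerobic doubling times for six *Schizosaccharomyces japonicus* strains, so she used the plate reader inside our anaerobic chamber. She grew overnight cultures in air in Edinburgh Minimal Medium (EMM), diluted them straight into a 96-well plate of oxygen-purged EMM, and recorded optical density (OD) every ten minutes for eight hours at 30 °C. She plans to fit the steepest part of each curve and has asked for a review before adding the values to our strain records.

Curves like these begin with cells that still carry sterols and unsaturated fatty acids made in air. Those reserves support a few divisions even in *S. pombe*, an obligate aerobe. Her steepest slopes therefore cannot establish sustained anaerobic growth.

*S. japonicus* does grow without oxygen or added sterols, using hopanoids instead, and the wild type can reach roughly aerobic rates in EMM at 37 °C. However, laboratories disagree about growth in EMM. The cause is untested, so simply warming the reader may not settle anything. She needs a pilot in her own plates, at her intended temperature.

1. Grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES), including a wild type.
2. Inside the chamber, passage each into the same medium, purged of oxygen, and grow to the end of exponential phase. This dilutes the reserves and is the most important addition.
3. Inoculate the plate from these precultures, and run both media in air too. Anaerobic YES is the positive control.
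4. Take *S. pombe* through the same passages. If it keeps growing, suspect oxygen contamination.
5. Record lag and plateau, and fit ln(OD) against time during exponential growth. With slope μ, doubling time is ln(2)/μ. Confirm close comparisons by counting cells, because anoxia changes their dimensions.

If aerobic EMM and anaerobic YES support growth but anaerobic EMM does not, she should change medium. YES is one tested alternative. The defined one is yeast nitrogen base without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine, even for prototrophs. Neither needs ergosterol or Tween 80.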